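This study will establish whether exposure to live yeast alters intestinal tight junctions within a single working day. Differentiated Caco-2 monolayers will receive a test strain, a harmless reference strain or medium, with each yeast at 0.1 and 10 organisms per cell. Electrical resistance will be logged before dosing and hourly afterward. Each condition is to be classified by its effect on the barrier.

Classification will rest on Lucifer Yellow flux, because live yeast raise resistance nonspecifically for around six hours and can thereby conceal opening junctions. Resistance will qualify monolayers beforehand, but early increases will count as evidence of neither tightening nor integrity.

Dye (1 mg/mL) will accompany apical dosing. Basal fluorescence F (excitation/emission 425/540 nm) will be read hourly from zero to a pilot-selected endpoint of at least seven hours. We will calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values reliably exceeding 100 will indicate leakage, reliably lower values will support tightening, and early nulls will remain inconclusive.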